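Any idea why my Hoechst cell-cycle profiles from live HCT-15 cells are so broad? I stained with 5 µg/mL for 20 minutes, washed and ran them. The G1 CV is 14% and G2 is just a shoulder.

HCT-15 cells express abundant P-glycoprotein, so they're probably pumping out the Hoechst, especially after washing. In order, I'd try these changes:

1. Stain a million cells per mL with 10 µg/mL Hoechst 33342 (33258 enters poorly) plus 50 µM verapamil for 45 to 60 minutes at 37 °C. A parallel tube without verapamil will test for efflux.
2. Run them unwashed, with dye and inhibitor still present.
3. Use a low flow rate and linear scale, gating out doublets and dead cells.

A G1 CV of 5 to 8% is reasonable for live cells. If you don't need them alive, 70% ethanol fixation followed by PI and RNase avoids efflux altogether. If that's broad too, check the instrument with beads.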